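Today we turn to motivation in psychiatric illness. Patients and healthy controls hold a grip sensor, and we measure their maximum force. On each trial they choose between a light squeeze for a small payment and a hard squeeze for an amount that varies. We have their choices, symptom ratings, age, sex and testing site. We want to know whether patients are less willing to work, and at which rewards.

Before comparing averages, count the people who chose hard every time, even when it paid nothing extra. They can be about three times as common among patients as controls.

If they form a fraction p of a group, and the others choose hard at rate f, the group mean is p + (1 − p)f. A larger p lifts the curve and flattens it. Patients can then look keener at low reward, while a high-reward deficit in the rest is hidden. You might expect a mixed model to absorb these people, but normally distributed random effects may describe a cluster at the ceiling poorly.

So prespecify six steps, of which the second and third matter most.

First, plot each person's hard-choice proportion against reward, flagging always-hard and always-easy responders separately.

Second, report their frequencies by group and compare them with Fisher's exact test.

Third, fit the same mixed logistic regression with and without them, stating which is primary. Include group, reward, their interaction, age, sex, site, and participant intercepts and slopes.

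Fourth, from both fits, give group contrasts with confidence intervals at each reward and for the high-minus-low difference.

Fifth, compare flagged and other participants on symptoms and calibrated force, accounting for diagnosis.

Sixth, check symptom associations, such as with anhedonia, in both samples.

Remember that exclusion selects on the outcome, mechanically lowering the mean more in the group that loses more always-hard responders. If the fits disagree, report two findings: how often each group responds inflexibly, and how the flexible responders differ. Do not call inflexibility high motivation, because its cause is unknown. Recruit enough to withstand losing a quarter of your patients.

Finally, results are mixed across labs, and all this matters little when such responders are rare and balanced. Your own counts will tell you.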